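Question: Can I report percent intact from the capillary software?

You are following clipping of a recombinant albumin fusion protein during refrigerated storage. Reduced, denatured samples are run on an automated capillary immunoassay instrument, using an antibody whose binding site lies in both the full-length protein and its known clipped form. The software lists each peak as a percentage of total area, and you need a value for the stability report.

Copying the area percentages assumes equal signal per molecule, but antibodies can detect clipped and intact forms unequally despite an identical epitope. Evidence is limited to blots of one protein, so test your instrument.

Measure a partly clipped sample by both immunoassay and Coomassie gel, within linear ranges. For each form, divide stain intensity by sequence mass to estimate moles, then divide peak area by moles to obtain its response. Divide subsequent areas by their own responses and rescale to 100%. Verify against another stained sample. If the responses match, keep the software's percentages.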